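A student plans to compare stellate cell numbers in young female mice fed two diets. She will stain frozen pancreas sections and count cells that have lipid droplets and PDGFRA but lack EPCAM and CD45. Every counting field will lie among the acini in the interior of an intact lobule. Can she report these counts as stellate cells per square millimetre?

**1. When do these markers mislead?**

They mislead in cultured density-gradient preparations of mouse pancreatic stellate cells. These contain mesothelial cells, which also express Pdgfra RNA and generally lack EPCAM and CD45.

**2. Could mesothelial cells enter her counts?**

No. Mesothelium covers the surface of the pancreas, and her fields lie inside intact lobules. Nothing is dissociated or cultured, so surface cells stay where they were.

**3. How should she proceed?**

She should count with her planned panel, divide by the area examined, and compare stellate cells per square millimetre between the diets.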